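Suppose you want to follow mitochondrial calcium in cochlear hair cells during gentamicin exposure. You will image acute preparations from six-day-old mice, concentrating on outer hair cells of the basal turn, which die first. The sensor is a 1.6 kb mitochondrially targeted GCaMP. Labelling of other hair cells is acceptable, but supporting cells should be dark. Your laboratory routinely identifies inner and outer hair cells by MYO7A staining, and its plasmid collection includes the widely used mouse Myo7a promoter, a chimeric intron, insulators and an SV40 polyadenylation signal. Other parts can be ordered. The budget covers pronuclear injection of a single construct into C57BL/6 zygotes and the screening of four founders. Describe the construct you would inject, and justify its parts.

The injected DNA will usually integrate as a tandem array at a random site, where it may be silenced or influenced by neighbouring enhancers. With only four founders, the insulators are worth including, although they cannot supply activity that the promoter lacks.

Next it must be transcribed in basal outer hair cells at six days. The Myo7a promoter looks natural because those cells stain for MYO7A. But the antibody detects protein made from the whole gene, which has alternative start sites and regulatory elements outside the cloned fragment. The canonical isoform is weighted towards inner and apical outer hair cells, with basal outer hair cells relying more on another. The fragment could therefore give four founders that are dimmest exactly where you need to look.

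What would serve better? Prestin is specific to outer hair cells, but its expression is still rising at this age, and short promoter fragments are uncertain. Atoh1 activity is fading, earliest at the base, and its enhancer risks labelling supporting cells. Pou4f3 comes on in embryonic hair cells throughout the cochlea and stays on, and its long upstream region can drive neonatal hair cell expression. The accompanying inner hair cell signal is acceptable to you.

The transcript then needs processing and export, for which your intron and polyadenylation signal should be adequate. The protein must enter mitochondria, and any excess left outside would report cytosolic calcium. That argues for direct expression without an amplification system. Calcium buffering should be tolerable at moderate levels, and the age-related hearing loss of C57BL/6 comes far too late to matter.

I would inject a backbone-free fragment carrying an insulator, about 8.5 kb of mouse Pou4f3 upstream sequence, the chimeric intron, the mitochondrial GCaMP with a Kozak sequence, the SV40 polyadenylation signal and a second insulator. Choose the line by imaging the basal turn of six-day-old offspring, requiring mitochondrial fluorescence in outer hair cells and dark supporting cells. I am fairly confident in this promoter choice, though only moderately sure that four founders will suffice.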